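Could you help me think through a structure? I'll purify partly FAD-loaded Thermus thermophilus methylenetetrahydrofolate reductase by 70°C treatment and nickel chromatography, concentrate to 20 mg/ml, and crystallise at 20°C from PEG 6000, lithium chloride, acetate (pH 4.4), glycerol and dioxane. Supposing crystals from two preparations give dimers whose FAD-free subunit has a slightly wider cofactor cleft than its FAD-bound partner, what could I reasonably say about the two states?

Your comparison has a useful internal control, since both subunits share a crystal, a solution and a refinement. I would first consider whether pH 4.4 has damaged the empty subunit, which lacks the stabilisation that FAD provides. For that to explain your result, denatured protein would have to pair with an intact partner and occupy the same ordered position throughout crystals from two preparations. That is very unlikely. Irreversible denaturation generally gives precipitate or disorder, and a well-resolved barrel with a slightly wider cleft argues strongly against it. Acid could shift some side chains, but both subunits experience it.

Crystal packing deserves more weight because the difference is small. The two subunits have different lattice neighbours, and contacts can move a loop by roughly an ångström. A second preparation in the same crystal form reproduces those contacts too. Superpose the barrel cores, check that the widening exceeds coordinate uncertainty, and see whether the moving residues touch neighbouring molecules. Movement concentrated in FAD-contacting residues, away from lattice contacts, would favour a link to cofactor binding.

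The empty site might also hold some FAD. Substantial occupancy should appear in an omit map, particularly at the phosphates, while a small undetected fraction would hardly change your interpretation. Any acetate, glycerol or dioxane in the cleft should be modelled.

With those checks, you can reasonably say that the enzyme forms a dimer with one loaded and one empty subunit, that the empty subunit retains its fold, and that its cleft is reproducibly slightly wider under these conditions. This is consistent with modest local closure around FAD. It does not establish the binding pathway, negative cooperativity or the proportion of mixed dimers in solution, since crystallisation can select one species. A fully FAD-loaded structure would be the most useful next comparison.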